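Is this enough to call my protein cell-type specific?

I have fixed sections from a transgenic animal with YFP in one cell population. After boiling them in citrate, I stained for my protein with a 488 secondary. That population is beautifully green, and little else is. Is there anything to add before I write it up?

YFP can keep fluorescing after a citrate boil that quenches GFP, even with borohydride bleaching added. All your green could thus be reporter.

Restain in far-red, and believe the result only if it disappears when you omit the primary in the same line. Experience differs among labs, so check yours by imaging unstained sections before and after boiling, at your staining exposure, beside a boiled non-transgenic sibling. Use 488 for antibodies only if YFP sinks to that sibling's background. For now, expression in those cells is undetermined.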